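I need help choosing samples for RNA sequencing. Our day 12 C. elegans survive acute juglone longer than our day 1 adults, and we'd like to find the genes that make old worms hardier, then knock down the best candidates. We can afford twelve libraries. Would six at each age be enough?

Hold the libraries until you have survival curves for days 1, 3, 5, 8 and 12. Juglone resistance can start low and top out around day 3, so your "hardier" worms may already be declining. The pattern differs among labs, so replicate it and compare with paraquat and heat. If it holds, sequence four replicates each of day 1, the peak and day 12, separating early gain from later loss. Choose knockdowns cautiously, because the gain could reflect real defenses or reduced juglone entry, a possibility that remains untested.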